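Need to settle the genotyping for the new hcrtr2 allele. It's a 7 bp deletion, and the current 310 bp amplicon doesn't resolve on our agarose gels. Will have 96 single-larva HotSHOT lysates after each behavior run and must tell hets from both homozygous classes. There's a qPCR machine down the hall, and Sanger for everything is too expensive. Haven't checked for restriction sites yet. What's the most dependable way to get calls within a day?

I'd redesign to a short amplicon and use high-resolution melting (HRM) on the qPCR machine, with a wild-type spike to confirm the homozygotes. That gives 96 calls in about four hours. First check that the instrument supports HRM.

- Order two primer pairs giving 70 to 100 bp products across the deletion, avoiding known polymorphisms, and keep the cleaner one.
- Run 10 µl reactions with an EvaGreen or other HRM mix, 300 nM of each primer and 1 µl of neutralized lysate diluted 1:5.
- Use 40 cycles, annealing near 60°C. Denature at 95°C, cool to 40°C, then melt from 65 to 95°C in 0.1 to 0.2°C steps.
- Include all three known genotypes and a water control, prepared like the samples. These need extra wells, so split the run or reserve four wells in future behavior plates.

Hets should be obvious from their early-melting heteroduplexes, but the two homozygous classes can melt almost identically. If they overlap, repeat the non-hets with roughly equal amounts of wild-type lysate added before PCR. Mutants will now look like hets, while wild types stay unchanged. Validate once against Sanger on about a dozen larvae, and repeat any late-amplifying or ambiguous wells.

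If HRM is unavailable or messy, run the same short product on 10 to 12% native polyacrylamide, which resolves 7 bp well and shows extra heteroduplex bands in hets. A 4% high-resolution agarose gel can also work and is easier to load.

Before ordering, spend five minutes comparing both alleles in NEBcutter. If the deletion creates or destroys a convenient site, you can digest your existing product and use 2% agarose. Include homozygous controls, because partial digestion mimics a het. KASP is worth setting up if you'll be running this line for years.

Spin the lysates down and pipette from the top, since debris and uneven salt carryover shift melt curves.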